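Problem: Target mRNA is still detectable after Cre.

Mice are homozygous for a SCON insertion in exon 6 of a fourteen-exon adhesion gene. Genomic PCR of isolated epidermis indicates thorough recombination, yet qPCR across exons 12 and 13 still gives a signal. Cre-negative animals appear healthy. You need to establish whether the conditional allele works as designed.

Possible cause: Cre leaves the cassette's donor intact, and it may splice onto exon 7, bypassing the remainder of exon 6. At such loci, essentially all recombined transcripts lack this piece, and some unrecombined ones may too. A distant assay cannot distinguish them from intact mRNA and may read normal before Cre. Behavior differs among reported alleles and the incidence is unknown, so confirm the diagnosis locally.

Test: Quantify the junction joining that remainder to exon 7 in wild-type, unrecombined and recombined epidermis. Convert both assays to percent of wild type with 100 × 2^(−ΔΔCt). A shortfall specific to this junction points to skipping. Then amplify from exon 5 to several downstream exons and sequence all bands. Skipped products are shorter by the remainder's length, whereas retention adds 189 bases before Cre or 55 after it.

Action: If the piece is absent and its loss shifts the frame to an early stop, residual signal is consistent with a null. Verify protein loss. If the loss is in frame, function may persist, so choose a frameshifting site. Include wild-type and Cre-negative controls when phenotyping.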